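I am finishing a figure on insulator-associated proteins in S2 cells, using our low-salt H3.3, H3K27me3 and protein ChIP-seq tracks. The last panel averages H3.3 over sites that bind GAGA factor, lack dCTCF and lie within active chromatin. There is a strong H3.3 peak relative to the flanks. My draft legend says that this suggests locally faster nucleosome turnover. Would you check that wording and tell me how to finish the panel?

A hasty revision would strike out your turnover sentence because the figure involves insulator proteins, and would discard a sound interpretation. H3.3 misleads at certain H3K27me3 boundaries, notably those bound by dCTCF, where it peaks although metabolic labeling shows less replacement than in adjacent chromatin. Your panel contains GAGA factor sites inside active chromatin. At this class of site, H3.3 and new-histone labeling rise together, so the usual reading applies.

Center the windows on the GAGA factor summits, average the normalized H3.3 signal and show enough flanking sequence to make the local baseline visible. Add a confidence band by resampling sites, and report the enrichment relative to those flanks.

The legend can read, "H3.3 is enriched around GAGA factor sites, consistent with locally faster nucleosome turnover." Keep the statement about the group average, and avoid translating fold enrichment into a fold change in rate, since your measurement is of abundance. You need no additional experiment to support that sentence.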